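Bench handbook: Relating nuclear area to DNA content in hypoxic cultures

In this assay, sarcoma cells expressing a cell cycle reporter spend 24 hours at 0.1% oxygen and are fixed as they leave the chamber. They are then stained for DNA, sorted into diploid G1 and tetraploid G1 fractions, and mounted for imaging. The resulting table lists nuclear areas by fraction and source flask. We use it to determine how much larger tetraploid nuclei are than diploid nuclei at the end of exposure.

Compare the two fractions directly, with the diploids from the same flask as the denominator. Exposed diploids can become a misleading baseline when they are expanded after severe hypoxia, as their nuclei may enlarge over subsequent passages. These cells are fixed before sorting and never divide again, so that drift cannot occur.

1. Exclude doublets and check sort purity, because mixed fractions blur the size difference.
2. Mount, image and segment both fractions identically, because flattening and threshold settings affect projected area.
3. Divide the tetraploid median by the diploid median within each flask. Medians limit the influence of occasional segmentation errors. A ratio around 1.6 would fit a doubling of volume with shape preserved.
4. Display log2(area / diploid median) using the same bins for both fractions, so that their spread and overlap are visible.
5. Summarize the ratios across independent cultures, because nuclei from one flask are not separate biological replicates.

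Report the result as the tetraploid-to-diploid nuclear area ratio at the end of hypoxia.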